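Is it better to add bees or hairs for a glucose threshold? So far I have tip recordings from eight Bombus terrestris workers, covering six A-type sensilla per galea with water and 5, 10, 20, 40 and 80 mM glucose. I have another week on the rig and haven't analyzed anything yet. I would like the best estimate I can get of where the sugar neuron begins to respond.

**Best answer:** Spend the week on more bees, recording only the three hairs closest to the tip in each. Use just those positions from your first eight workers as well.

Hairs 4–6 add bias that extra replication cannot remove. Water alone drives them harder, and the resulting spikes look like the main sugar neuron's. Nontasted sugars such as xylose switch off this water activity beyond approximately 10 mM. Glucose may therefore be removing water spikes while adding sugar spikes, leaving little net increase. Blank subtraction and additive position terms both treat the background as fixed, so either can make activation appear to start too late in your series.

This map of the hairs rests on limited evidence. Check it against your existing blanks before inspecting the glucose data, and include a lactose series to track any leftover background.

Then analyze individual hair counts using `spikes ~ concentration + (1|bee) + (1|bee:hair)`, entering concentration as a factor. Your threshold is the lowest level significantly exceeding water after multiple-testing adjustment. Quote the next lower level alongside it.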